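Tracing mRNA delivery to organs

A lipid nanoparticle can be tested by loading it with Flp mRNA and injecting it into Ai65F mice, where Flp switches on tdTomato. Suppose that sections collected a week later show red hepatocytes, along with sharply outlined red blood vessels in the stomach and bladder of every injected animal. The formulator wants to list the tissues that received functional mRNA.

Treat those vessels as probable background. Ai65F has its own promoter and can reproducibly make real tdTomato in tracheal, bladder and gut vessels without Flp. Evidence for this is limited, so section the same organs from uninjected Ai65F mice, matching reporter copy number, staining and exposure. A clean liver does not clear the bladder. Credit delivery only where a cell type's labeling depends on the injection. Dark tissues also need care: reporting efficiency can differ greatly between tissues, so assay delivery independently before declaring that an organ received nothing.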